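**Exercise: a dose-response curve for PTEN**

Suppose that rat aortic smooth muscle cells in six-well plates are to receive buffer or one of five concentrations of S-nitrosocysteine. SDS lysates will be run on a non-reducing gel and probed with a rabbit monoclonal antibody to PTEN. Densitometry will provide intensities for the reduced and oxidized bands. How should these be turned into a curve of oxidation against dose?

In this system, at least one monoclonal detects oxidized PTEN poorly, so oxidized/(oxidized + reduced) underestimates oxidation. DTT restores the fading reduced band and ascorbate does not, which points to a disulfide.

Test your antibody by blotting every lysate with and without DTT, normalizing to total protein. If the summed bands without DTT match the DTT signal at every dose, keep the ratio. If they fall short and DTT restores the control level, plot 1 − (treated reduced band/untreated reduced band) from the lanes without DTT, as an index of oxidation.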